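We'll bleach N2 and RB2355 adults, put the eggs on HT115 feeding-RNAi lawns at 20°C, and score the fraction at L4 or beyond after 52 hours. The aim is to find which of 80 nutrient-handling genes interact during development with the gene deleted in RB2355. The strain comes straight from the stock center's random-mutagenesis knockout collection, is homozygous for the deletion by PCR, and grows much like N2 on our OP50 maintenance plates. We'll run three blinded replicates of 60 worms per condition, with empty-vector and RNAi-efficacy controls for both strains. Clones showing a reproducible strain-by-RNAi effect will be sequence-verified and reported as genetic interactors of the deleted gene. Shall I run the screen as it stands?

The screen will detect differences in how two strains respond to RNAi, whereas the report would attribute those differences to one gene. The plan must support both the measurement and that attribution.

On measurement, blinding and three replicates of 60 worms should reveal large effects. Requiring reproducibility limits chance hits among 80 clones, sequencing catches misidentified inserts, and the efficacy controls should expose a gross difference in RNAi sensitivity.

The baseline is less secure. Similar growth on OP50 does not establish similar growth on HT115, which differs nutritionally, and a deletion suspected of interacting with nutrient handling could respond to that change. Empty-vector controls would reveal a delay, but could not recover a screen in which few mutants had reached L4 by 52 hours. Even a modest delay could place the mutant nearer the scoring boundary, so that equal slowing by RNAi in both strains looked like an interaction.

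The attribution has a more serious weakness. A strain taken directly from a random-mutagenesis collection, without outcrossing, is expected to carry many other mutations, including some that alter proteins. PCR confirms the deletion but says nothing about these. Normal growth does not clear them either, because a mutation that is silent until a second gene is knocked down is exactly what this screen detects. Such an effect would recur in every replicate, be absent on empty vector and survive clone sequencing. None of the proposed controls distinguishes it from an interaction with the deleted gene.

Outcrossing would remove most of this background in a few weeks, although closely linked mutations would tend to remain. The two weaknesses therefore meet in one question: if an outcrossed line were slow on HT115, which mutation would be responsible? A variant 5 cM from the deletion has roughly a three-in-four chance of surviving six crosses, and if it were silent on OP50, nobody would notice it being retained. Moving the scoring time would accommodate its effect while leaving all 80 knockdowns to act on the wrong defect. Comparison with N2 alone cannot separate the causes, but a second allele can, and it is needed before the screen.

Whether this stock has such a variant cannot be inferred from the plan. The evidence comes from a small amount of experimental work, in which RB2355 was found to harbor a copper-import defect that makes development take about twice as long on HT115.

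I would not run the screen as it stands. Make a CRISPR deletion in your N2, then follow bleached eggs of that line, RB2355 and N2 to L4 on OP50 and on pure empty-vector HT115, allowing at least five days. A delay confined to RB2355 points to its background, whereas one shared by both alleles probably belongs to the gene. Screen the new line once this comparison has established its baseline.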